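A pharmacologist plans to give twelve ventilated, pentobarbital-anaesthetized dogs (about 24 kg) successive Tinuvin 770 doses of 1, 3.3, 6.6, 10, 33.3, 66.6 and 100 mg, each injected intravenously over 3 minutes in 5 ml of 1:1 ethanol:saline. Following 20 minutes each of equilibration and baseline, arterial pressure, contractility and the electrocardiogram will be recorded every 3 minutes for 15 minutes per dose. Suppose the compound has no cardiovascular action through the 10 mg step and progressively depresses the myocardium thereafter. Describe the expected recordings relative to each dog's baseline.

Each dog is its own control, so anything accumulating alongside the compound could look like a dose effect, and the ethanol deserves a check. Each injection contains about 2 g, or 0.08 g/kg. Allowing for distribution in body water and some elimination, blood ethanol should reach roughly 40 mg/dl after four doses and 60 to 70 mg/dl after seven. Such levels depress the heart only mildly, and three-minute injections limit the peaks. With steady anaesthesia and ventilation, ethanol might slightly exaggerate the late decline, but it should not change the overall pattern.

The recordings should therefore stay close to baseline at 1, 3.3, 6.6 and 10 mg, apart from small, brief changes around the injections. Contractility and arterial pressure should fall at 33.3 mg, fall further at 66.6 mg and be lowest after 100 mg, probably with incomplete recovery between doses. The electrocardiogram should be essentially unchanged early on, showing slowing or conduction delay at high doses only if the depression extends to pacemaker and conducting tissue.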